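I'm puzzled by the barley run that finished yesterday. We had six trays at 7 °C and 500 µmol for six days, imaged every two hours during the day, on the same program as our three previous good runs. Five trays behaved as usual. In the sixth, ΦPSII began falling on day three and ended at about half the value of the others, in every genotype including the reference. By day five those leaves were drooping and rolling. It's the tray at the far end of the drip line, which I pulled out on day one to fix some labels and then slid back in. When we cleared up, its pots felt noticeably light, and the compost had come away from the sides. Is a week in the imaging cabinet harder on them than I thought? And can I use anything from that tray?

That tray almost certainly ran dry, most likely because its drip line was kinked or dislodged when you slid it back. Light pots, shrunken compost and rolled leaves in every genotype all indicate drought, and a decline from day three fits pots using up their water. With five normal trays and three good runs, there's no reason to blame the week in the cabinet.

Leave the tray out of the main analysis, record it as a watering failure, and use the other five. Readings from before you moved it are valid baselines. Days one and two may look normal, but ΦPSII responds late to drying, so I wouldn't keep them on that basis. The later data could hint at responses to combined cold and drought, but one tray with unknown water content won't support a genotype comparison. Check that each genotype still has enough replicates, and if so, you needn't repeat the run.

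Before the next one:

1. Inspect the line before disturbing it, then run the drippers into cups for a few minutes and compare the far end with the rest. If reseating the tubing restores flow, it was a kink or loose connection. If flow stays low, flush the line and replace blocked emitters. If it tapers along the line, fit pressure-compensating drippers.
2. Leave enough slack for trays to slide, and watch for dripping whenever you put one back.
3. Weigh or lift a couple of pots per tray daily, which will catch drying before the fluorescence does. Soak any dry ones from below with water at cabinet temperature, since water runs straight past shrunken compost.

It also helps to put labels on the outward-facing edge, so you can fix them without moving a tray.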